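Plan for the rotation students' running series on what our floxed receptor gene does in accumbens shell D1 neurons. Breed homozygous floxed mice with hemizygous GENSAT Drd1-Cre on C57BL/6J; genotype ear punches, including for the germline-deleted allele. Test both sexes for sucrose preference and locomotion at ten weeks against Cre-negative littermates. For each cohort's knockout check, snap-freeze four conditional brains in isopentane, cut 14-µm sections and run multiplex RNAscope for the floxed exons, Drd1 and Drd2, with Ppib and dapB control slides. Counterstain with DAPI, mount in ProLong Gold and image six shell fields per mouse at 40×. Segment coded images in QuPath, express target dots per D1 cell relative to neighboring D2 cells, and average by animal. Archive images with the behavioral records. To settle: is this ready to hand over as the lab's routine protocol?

Suppose a student brings us a ratio of 0.3, meaning D1 cells have thirty percent as many target dots as their D2 neighbors. What would we need to know before calling that a knockout?

We would first want to exclude deletion throughout the body, and genotyping for the germline-deleted allele addresses that. Degraded RNA and background staining are covered by Ppib and dapB. A shortened transcript might survive recombination, but probing the floxed exons avoids counting it. Crowded cells and some coexpression of Drd1 and Drd2 in the shell will blur classification, though probably too little to hide a substantial loss.

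Then we would ask what the ratio is without deletion, and here we have no answer, because all four brains are conditional. Using D2 neighbors corrects nicely for staining differences between sections, but they are a different cell type, and many receptors are unevenly expressed between these populations. If D1 cells normally carry thirty percent of the D2 level, our student's result means nothing was deleted. If they normally carry three times as much, it means a ninety percent loss. And if D2 cells barely express the gene, we are dividing by noise.

Would nearly empty D1 cells settle it? They would only if we knew those cells normally express the target, and neither control slide tells us that. Any Cre activity or compensation in D2 cells would also shift the denominator unnoticed. Repeating the check in every cohort would reproduce the same ambiguity, while the behavior was being attributed to a deletion we had never measured.

I am confident that the check as written risks misreporting the knockout, so we should make one change before handing it over. Let's process Cre-negative floxed littermates, already available from behavioral testing, alongside the conditional brains in each RNAscope run. We then judge deletion against their values, comparing D1 and D2 dot counts separately as well as the ratio.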